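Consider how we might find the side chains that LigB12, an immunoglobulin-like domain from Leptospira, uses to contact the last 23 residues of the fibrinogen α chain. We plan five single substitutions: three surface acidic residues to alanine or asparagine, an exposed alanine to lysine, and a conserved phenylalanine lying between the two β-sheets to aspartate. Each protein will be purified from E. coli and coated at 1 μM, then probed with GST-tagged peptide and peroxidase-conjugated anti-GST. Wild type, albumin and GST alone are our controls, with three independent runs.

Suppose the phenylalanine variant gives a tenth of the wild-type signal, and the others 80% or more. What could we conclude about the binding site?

Imagine we named the phenylalanine as the key contact, and a structure later showed the peptide binding elsewhere. Every control could have behaved perfectly. Wild type shows that the assay works, while albumin and GST show that the signal is specific, but none tells us whether each variant is folded.

That gap matters here. A conserved phenylalanine between the sheets of an immunoglobulin-like sandwich is almost certainly part of the hydrophobic core. Replacing it with aspartate removes a large packing group and buries a charge, at a rough cost of 5 kcal/mol or more, comparable to the entire stability of many small domains. Unfolding or serious distortion is therefore likely, and could cut binding tenfold wherever the site lies. Soluble, pure protein would not exclude this. A damaged domain may also coat the plastic differently, which would alter the signal further.

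The surface variants could mislead in the other direction. If the probe is near saturation, helped by the avidity of dimeric GST, a several-fold loss of affinity could still leave 80% of the signal. That is plausible at a single probe concentration, although a dominant contact would probably show.

So this result would not locate the binding site. The likeliest reading is that the aspartate wrecks the fold and that binding needs an intact domain, while none of the four surface positions is individually essential under these conditions. I would compare the variant with wild type by circular dichroism, thermal melting and size exclusion, and check coating levels. Then I would try leucine or tyrosine at that position, scan more exposed residues and titrate the peptide. Only variants that lose affinity while keeping their fold should count as candidate contacts. Peptide-induced NMR shifts in labelled wild type would give a more direct map.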